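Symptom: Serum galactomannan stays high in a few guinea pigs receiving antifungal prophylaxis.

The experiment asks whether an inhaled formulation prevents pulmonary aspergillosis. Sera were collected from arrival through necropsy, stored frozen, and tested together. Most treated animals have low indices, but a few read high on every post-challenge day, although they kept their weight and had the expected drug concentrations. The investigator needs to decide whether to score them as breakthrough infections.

Check first: Look at each animal's pre-challenge index, lung culture, and histology. An animal that was already strongly positive can remain so however well the drug works, and scoring it as a breakthrough understates protection.

For this run: Exclude the galactomannan data of baseline-positive animals, applying one rule blind to treatment. Keep their drug concentrations, survival, and lung findings. Report exclusions by group and show the analysis both ways. Do not subtract baseline, because high background can hide change, especially near saturation. Animals that first became positive after challenge stay in.

For the next run: The real remedy is to read baselines while animals can still be replaced. Assay during acclimatization against a prespecified cutoff, starting from 0.5 and checked against your uninfected stock. Resample positives and replace persistent ones. Repeat within a day before challenge, and hold randomization until the results arrive. If positives appear, test feed, bedding, fluids, and antibiotics.

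Limits: The evidence is sparse, comes from rabbits, and establishes no cause. Test one batch of guinea pigs before ordering many extras.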